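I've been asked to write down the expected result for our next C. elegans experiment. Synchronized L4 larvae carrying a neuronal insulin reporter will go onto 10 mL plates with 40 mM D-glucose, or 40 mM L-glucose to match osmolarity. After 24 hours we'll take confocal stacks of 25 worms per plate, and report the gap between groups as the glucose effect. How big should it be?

A gap depends on both its ends, and our baseline is a near copy of the treatment. If the copy does part of the same job, the baseline moves toward the treated value and the effect is understated. I remember this from mouse muscle: animals lacking one copy of the cilia gene Ift88 in their stem cells look like reasonable controls, but can already regenerate poorly, making the full knockout seem milder.

Our L-glucose worms are those single-copy mice. The analogy only raises the question, but L-glucose is known to lower this reporter, while equimolar sorbitol doesn't. So although D-glucose should roughly halve the signal relative to water, I expect our gap to be smaller, perhaps undetectable. We'd be tempted to write the response off as osmotic.

L-glucose tests the need for metabolism, and can't carry the osmotic comparison alone. I'll ask for four conditions in the first run: water, D-glucose, L-glucose and sorbitol, using 400 µL of water or 1 M stock per plate. My prediction is sorbitol near water, with both glucoses below them, and I'll test each glucose directly against sorbitol.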